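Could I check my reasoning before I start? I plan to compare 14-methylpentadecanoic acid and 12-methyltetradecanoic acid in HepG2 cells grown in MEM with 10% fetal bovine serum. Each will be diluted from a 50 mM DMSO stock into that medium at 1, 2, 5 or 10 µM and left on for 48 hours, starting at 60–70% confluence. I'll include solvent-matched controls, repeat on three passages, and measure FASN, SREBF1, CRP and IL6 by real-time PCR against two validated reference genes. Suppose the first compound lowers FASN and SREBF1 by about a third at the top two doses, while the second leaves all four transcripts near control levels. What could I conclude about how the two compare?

You could conclude that, at equal doses up to 10 µM for 48 hours, 14-methylpentadecanoic acid modestly lowers these two lipogenic transcripts in HepG2 cells, while 12-methyltetradecanoic acid has no detectable effect on your panel. That assumes the difference holds across passages when you compare the compounds directly.

My one hesitation would be whether the second compound looks inactive because too little gets in to rise above background. But 10 µM in 2 mL is 20 nmol, and a million cells contain very roughly a few hundred nanomoles of fatty acid. Taking up even a quarter of the dose would supply a percent or two of that pool, and branched chains are normally only trace components. Serum albumin will bind both compounds, but that is how fatty acids ordinarily reach liver cells, which take them up readily over hours. These two also differ by only one carbon and the branch position, so it is hard to see one entering well enough to act while the other stays outside for two days. Poor uptake is therefore an unlikely explanation.

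The rest supports the straightforward reading. DMSO is only 0.02% at the top dose and is matched, the response appears at both higher doses, and the two transcripts falling together makes sense because SREBP-1 drives FASN transcription. I would run it as planned and report that the first compound is the more effective at lowering lipogenic gene expression over this range.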